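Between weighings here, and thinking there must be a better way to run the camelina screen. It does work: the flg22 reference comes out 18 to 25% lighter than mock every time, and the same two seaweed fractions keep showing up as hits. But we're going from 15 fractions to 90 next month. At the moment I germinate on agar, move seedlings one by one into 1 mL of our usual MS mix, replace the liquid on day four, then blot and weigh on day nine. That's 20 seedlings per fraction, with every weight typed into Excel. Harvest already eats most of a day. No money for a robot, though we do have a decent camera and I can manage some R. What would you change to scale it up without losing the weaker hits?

I'd keep all 20 seedlings but weigh them as five pools of four, with the balance sending readings straight to the computer. That cuts 1,800 weighings to 450 with little loss of power. Spread each fraction's pools across plates, put mock and flg22 on every plate, and analyse log weight in R with plate as a block.

Run three staggered batches of 30 fractions, including your two known hits each time. Retest anything about 8% lighter than mock or better.

Before next month, try sowing directly into wells to eliminate transfers. Also photograph one harvest, with seedlings spread on a backlit tray beside a ruler. If ImageJ area detects a low flg22 dose as well as weight does, switch to imaging and weigh only the retests.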